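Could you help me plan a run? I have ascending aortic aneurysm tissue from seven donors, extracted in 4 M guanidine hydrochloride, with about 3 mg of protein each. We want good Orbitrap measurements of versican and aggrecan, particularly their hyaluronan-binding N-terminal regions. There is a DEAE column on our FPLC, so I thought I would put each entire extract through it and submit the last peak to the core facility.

Please hold some extract back, because it is probably your best sample for those N-terminal G1 domains. Proteases in aneurysm wall separate G1 from the glycosaminoglycan-bearing region, and the freed fragments elute early. The last peak remains a complex mixture, only about threefold richer in proteoglycans, and you should expect its G1 signal to be lower than the extract's.

1. Dialyse each extract into buffer with 150 mM NaCl at pH 7.5. Set aside enough for digestion and blots.
2. Begin with a pilot on a few donors. Run the salt gradient and save the flow-through, the early peak at roughly 250–600 mM, and the late peak at 650–900 mM. Place the cuts using absorbance at 280 nm and a dimethylmethylene blue assay, and measure protein recovery.
3. Deglycosylate and trypsinise everything alike, then inject equal peptide amounts. Do not expect GluC to improve coverage.
4. Add up intensities in 50-residue bins and plot log2(late peak/extract) over each domain map. Test matched donors by repeated-measures ANOVA with Bonferroni correction. Chain attachment regions will be poorly covered. Look for falling G1 and possibly rising G3, which can cancel in a protein total.
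5. Interpret each ratio as approximately f/p, where f is the recovered share of molecules containing the peptide and p is the recovered share of protein. The column helps only when f exceeds p.
6. Blot the fractions. Versikine should favour the extract and early peak, while large versican, decorin and biglycan should favour the late peak. That pattern shows that weak G1 reflects fragment separation on a working column.
7. Quantify total extractable G1 in the reserved extract. For chain-bearing forms, test G3 alongside G1 in the late peak and report each separately. G3 alone does not prove a molecule is intact.

These expectations rest on limited patient material, and the versican G3 gain is especially uncertain, so let your pilot settle the final peptides.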